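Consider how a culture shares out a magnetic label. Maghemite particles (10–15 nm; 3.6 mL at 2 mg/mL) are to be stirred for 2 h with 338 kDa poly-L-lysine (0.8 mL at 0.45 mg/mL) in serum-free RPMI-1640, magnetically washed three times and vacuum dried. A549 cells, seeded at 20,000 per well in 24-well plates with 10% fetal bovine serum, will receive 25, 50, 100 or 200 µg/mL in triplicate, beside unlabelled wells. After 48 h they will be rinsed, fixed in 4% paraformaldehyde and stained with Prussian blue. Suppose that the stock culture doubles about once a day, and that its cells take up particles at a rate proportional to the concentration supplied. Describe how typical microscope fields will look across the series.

Your cells will divide about twice, but the particles remain available throughout, so daughters both inherit label and keep acquiring it. Division should therefore leave no sizeable unstained population.

Growth inhibition would need to be substantial to thin the fields visibly. Your polylysine is at most about 5% of the particle mass, or roughly 1–10 µg/mL, and washing removes most of the more toxic free polymer. In serum, I would expect at most modest slowing at the top dose.

Prussian blue was developed for iron deposits in tissue and relies on acid releasing ferric iron, which maghemite supplies. It cannot distinguish internal from adherent iron, however, and vacuum drying encourages clumps that survive rinsing. Redisperse the powder thoroughly. Remaining clumps should add patches of blue without erasing the trend.

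Expect similarly populated, subconfluent fields, with roughly 60,000–80,000 cells per well. Unlabelled cells will show no blue. At 25 µg/mL, most or nearly all cells should contain scattered blue cytoplasmic granules. These will become denser at 50 and 100, merging into dark masses around pale nuclei at 200, with some extracellular deposits. Neighbours will vary, but dose should mainly increase the blue per cell, with the highest doses possibly hard to distinguish by eye.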